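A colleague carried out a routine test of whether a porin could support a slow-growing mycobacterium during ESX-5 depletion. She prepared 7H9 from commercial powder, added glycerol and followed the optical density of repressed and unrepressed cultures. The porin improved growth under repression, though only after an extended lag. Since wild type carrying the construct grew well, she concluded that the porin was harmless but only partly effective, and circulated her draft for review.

The conclusion is premature. Commercial 7H9 supplies both zinc and copper, and either can suppress a porin-bearing conditional strain without troubling wild type. She should see whether her unrepressed porin strain lags behind an empty-vector counterpart, then repeat the test in a base made from scratch without either metal. Eliminating just copper leaves inhibitory zinc behind, whereas standard iron can stay. Rescue should be judged against unrepressed controls in that same base. Support for this comes from one M. tuberculosis strain, so she should return each metal individually to test her own.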